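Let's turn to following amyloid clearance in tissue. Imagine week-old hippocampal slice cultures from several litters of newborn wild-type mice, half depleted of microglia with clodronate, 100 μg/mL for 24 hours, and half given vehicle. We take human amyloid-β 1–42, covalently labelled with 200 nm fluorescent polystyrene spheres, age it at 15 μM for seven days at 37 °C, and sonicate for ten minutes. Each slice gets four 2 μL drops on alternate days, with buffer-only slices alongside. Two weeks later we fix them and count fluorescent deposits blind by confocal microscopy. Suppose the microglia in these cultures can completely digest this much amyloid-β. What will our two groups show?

The microscope sees the polystyrene spheres, so our count reports amyloid only while sphere and peptide share the same fate. Microglia can engulf both, but their lysosomal enzymes cannot break down polystyrene, and the dye inside it stays fluorescent. We might wonder whether so bulky a label also alters aggregation. It may, but whatever aggregates form, digesting their peptide leaves the spheres behind, and a slice has no circulation to carry them away.

We will therefore see fluorescent deposits in both groups, with only background in the buffer-only slices. In depleted slices, the spheres will mark surviving amyloid. In vehicle slices, they will persist as peptide-free clusters, many inside microglia. Gathering by those cells may change the number and size of the spots, but any difference would not measure digestion, and we could mistake complete clearance for failure.

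To see the real difference, we should apply unlabelled amyloid-β and immunostain it after fixation. We would then expect deposits in depleted slices and few or none where microglia remain.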